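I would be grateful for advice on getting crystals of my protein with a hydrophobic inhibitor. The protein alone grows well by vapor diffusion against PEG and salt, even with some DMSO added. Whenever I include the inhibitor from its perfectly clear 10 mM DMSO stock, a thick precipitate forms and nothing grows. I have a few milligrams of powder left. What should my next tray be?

The common reflex is to add less inhibitor, but that can cost occupancy. Change its solvent first, because DMSO diluted into a drop often cannot keep hydrophobic compounds dissolved. Make your powder up to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µl per 2 µl drop. This recipe is not widely tested, so run DMSO beside it, with protein-free and inhibitor-free drops for both. Check any crystals for binding with an omit map.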